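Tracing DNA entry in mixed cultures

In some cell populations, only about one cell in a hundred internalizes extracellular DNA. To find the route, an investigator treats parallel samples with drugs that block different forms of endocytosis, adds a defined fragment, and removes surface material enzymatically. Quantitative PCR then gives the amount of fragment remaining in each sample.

Conventionally, any change is attributed to endocytosis, but these drugs can also make the other cells leaky, raising the signal as much as thirtyfold despite surface digestion. Before interpreting pathways, measure the fraction normally taking up DNA, f, and use an impermeant dye during exposure to estimate the newly leaky fraction, d. Choose doses keeping kd/f well below the expected fractional decrease, where k is probe brightness in leaky relative to competent cells. Repeat for every drug and cell type. Evidence for this explanation is limited, so confirm damage by microscopy.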